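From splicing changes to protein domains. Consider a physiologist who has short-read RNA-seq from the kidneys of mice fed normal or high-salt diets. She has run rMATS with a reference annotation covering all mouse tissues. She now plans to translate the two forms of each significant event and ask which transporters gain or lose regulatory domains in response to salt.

A domain comparison is meaningful only if both forms exist. Since rMATS derives events from annotation, isoforms absent from kidney can add many significant calls, some genuine and some structurally false. Stringent P values cannot remove every false one, as they assess only count changes.

Before translating, she should verify each path against kidney long reads or, pooling diets, require split reads at every defining junction, including both sides of an included exon. Events passing on both paths go forward. This screen is unvalidated, so central findings need RT-PCR confirmation.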